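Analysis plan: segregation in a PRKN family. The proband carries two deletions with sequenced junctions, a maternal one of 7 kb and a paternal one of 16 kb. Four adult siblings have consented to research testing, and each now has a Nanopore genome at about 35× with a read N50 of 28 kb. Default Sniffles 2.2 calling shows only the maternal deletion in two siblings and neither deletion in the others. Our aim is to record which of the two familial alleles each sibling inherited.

Rationale. A single Sniffles call can misrepresent a genotype when the other allele carries an event over 50 kb. Such candidates must pass a comparison of central and flanking depth, and real ones sometimes fail it. Here both alleles are already defined, and the longer measures 16 kb. Neither is subject to that filter, so we will use the default calls with ordinary quality control.

Step 1. We will confirm sample identity and the expected family relationships from genome-wide SNPs, because a swapped tube would assign a correct genotype to the wrong person.

Step 2. We will match each call to the proband's junction coordinates, allowing for small alignment shifts where the breakpoints share sequence. The call should also agree in length with the familial allele.

Step 3. We will view the alignments at both sites in every sibling and count reads supporting the deleted and intact sequence. A heterozygote should have both kinds in broadly similar numbers. A sibling without the allele should have ample intact reads and no deletion junction.

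Step 4. Any site with too few informative reads will be resolved by junction PCR, with the proband's DNA as the positive control.

Step 5. We will assign parental origin from the established family results. Since one deletion comes from each parent, no separate phasing experiment is required.

Reporting. Siblings with the maternal junction and intact sequence at the paternal site will be recorded as heterozygous for the maternal deletion. Those with intact sequence only will be recorded as having inherited neither. The report will state that it addresses these two familial alleles. Relaxed coverage settings, megabase depth plots and optical mapping are not scheduled, because they would not change the answer to this question.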